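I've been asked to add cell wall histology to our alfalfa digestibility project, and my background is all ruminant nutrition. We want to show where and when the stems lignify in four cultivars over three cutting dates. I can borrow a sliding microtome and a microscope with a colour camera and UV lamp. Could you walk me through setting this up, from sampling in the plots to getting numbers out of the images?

Collect five stems per plot from at least three replicate plots per cultivar and date, recording maturity. Put 1 cm pieces from fixed basal, middle and upper internodes into 70% ethanol, and keep matching stems for lignin and NDF digestibility.

Cut wet, unembedded cross sections at 30 to 40 µm, supported in carrot. Stain with two parts 2% phloroglucinol in ethanol to one part concentrated HCl in a hood. Coverslip, keeping acid off the objectives, and photograph at five minutes because the red fades. Lock exposure and white balance, and photograph a scale. Blue UV autofluorescence in unstained sections provides a cross-check.

In Fiji, use one colour threshold to measure lignified area as a percentage of tissue, plus xylem ring width. Both are more reliable than intensity. Analyse with plots as your replicates.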